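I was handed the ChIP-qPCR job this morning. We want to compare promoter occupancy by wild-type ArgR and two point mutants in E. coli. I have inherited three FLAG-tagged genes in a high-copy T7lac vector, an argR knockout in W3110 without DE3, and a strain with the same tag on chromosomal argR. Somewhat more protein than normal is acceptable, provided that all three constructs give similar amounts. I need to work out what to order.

My first impulse is to order cloning primers, since this host has no T7 polymerase. But that doesn't mean the plasmids will be silent or stuck at one level. High-copy T7lac constructs can still respond to IPTG, and I need very little protein. A blot could save me a week.

I'll transform the knockout with all three and set up 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM in case a mutant expresses poorly. At OD600 0.6 I'll take samples for an anti-FLAG blot, corrected for total protein. The chromosomally tagged strain will show me where native lies.

Occupancy depends on concentration, so I'll crosslink each strain at whichever dose makes the bands agree. If one mutant never catches up, I can't call its weaker enrichment a binding defect. My background control will be empty vector at those same doses, as uninduced cells may contain tagged protein.

There is little precedent to guarantee this for our backbone. If I see no band or no response, I'll order the primers.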